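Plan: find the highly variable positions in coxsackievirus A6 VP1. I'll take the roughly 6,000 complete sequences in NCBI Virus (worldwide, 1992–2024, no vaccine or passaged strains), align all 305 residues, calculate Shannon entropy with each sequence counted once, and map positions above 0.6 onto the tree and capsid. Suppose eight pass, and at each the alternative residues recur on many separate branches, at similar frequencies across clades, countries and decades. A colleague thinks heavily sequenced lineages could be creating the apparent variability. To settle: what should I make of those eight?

Let's first see what a score of 0.6 requires. With two residues, the minority must reach roughly 15% if we use bits, or 29% with natural logarithms. That means about 900 or 1,700 of our 6,000 sequences. Several alternatives would lower the requirement, but we still need hundreds of sequences. Even a generous sequencing error rate of one per thousand residues supplies only about six per column, so errors cannot compete.

Could uneven sampling supply those hundreds? In principle it easily could. If one lineage with a single ancestral substitution contributed 1,500 sequences, we would count one event 1,500 times. But we would then see the alternative residue concentrated in that clade, and probably in particular countries or years. Here it recurs on many separate branches at similar frequencies across all three groupings.

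We can put a size on the remaining bias. The pooled frequency is a weighted average of the clade frequencies. If every clade carries an alternative at roughly 30%, we get roughly 30% whether the largest clade makes up a tenth of the database or nine tenths. Reweighting only matters when the groups differ, and ours barely do. It might nudge a borderline score across 0.6, but it would not make that position conserved.

Could the recurrence be an artefact of the tree? Eight positions occupy just 24 of 915 nucleotides, leaving plenty of other sites to define the major clades. Uncertain fine branching could change the exact number of origins, but would hardly scatter one origin across clades and decades.

We should treat the eight as truly highly variable, repeatedly changing positions in VP1. Your colleague's concern is answered by their distribution, so we can go ahead with the capsid mapping. Whether they reflect immune selection or simply tolerance of substitution is a separate question that entropy cannot settle.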